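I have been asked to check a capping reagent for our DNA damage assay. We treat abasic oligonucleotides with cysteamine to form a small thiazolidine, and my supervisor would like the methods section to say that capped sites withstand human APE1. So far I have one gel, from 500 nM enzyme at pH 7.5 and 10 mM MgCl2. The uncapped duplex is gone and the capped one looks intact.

That gel supports protection in one buffer only. Peptide-thiazolidines also survive there, yet APE1 slowly cuts them at 0.1 mM MgCl2 and pH 6.8, saturating around 20 nM. I cannot assume this smaller cap behaves identically, so I will titrate enzyme in both buffers, correct for stock EDTA and extend incubation beyond 40 minutes. Capped DNA disappearing faster than in controls, together with a cap-bearing fragment from 3′-labelled substrate, would establish incision. I will write "resistant" only if both buffers fail with excess enzyme while uncapped DNA is cut.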